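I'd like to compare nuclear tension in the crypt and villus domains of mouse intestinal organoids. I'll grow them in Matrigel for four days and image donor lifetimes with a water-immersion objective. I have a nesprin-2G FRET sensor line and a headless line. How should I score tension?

Be wary of assuming that a modified reference is passive. If it mimics the effect, the difference shrinks or flips. Some drug solvents, for instance, ease infection in mice and so mask the drug's benefit.

Here, truncation might lengthen lifetime just as pulling does, making taut envelopes seem slack. Headless controls generally read shorter than sensors, but this one reads longer in mouse limb buds, for uncertain reasons. Organoids need their own check.

Compare the two means, and add donor-only, which should be longest. Trust the headless baseline only if it is shorter than the sensor, correctly localised and uniform across domains, and Rho-kinase inhibition moves the sensor towards it. Fix the fast decay's lifetime, probably autofluorescence, from a whole-field fit, and score crypt against villus using only the intact sensor's slower component.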